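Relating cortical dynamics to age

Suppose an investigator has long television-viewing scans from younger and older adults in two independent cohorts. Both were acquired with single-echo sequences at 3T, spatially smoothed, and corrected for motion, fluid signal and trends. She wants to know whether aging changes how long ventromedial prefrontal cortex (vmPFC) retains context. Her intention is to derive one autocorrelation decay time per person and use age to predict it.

An age effect is only as interpretable as the decay times behind it. It is natural to suppose that noisy scans can only shorten these times. In smoothed vmPFC data, however, poorer signal tends to accompany slower decay, as though the noise near the sinuses were itself slow. If older adults have poorer signal, perhaps through moving more, they may falsely appear to retain context longer.

The analysis therefore starts with two quantities per voxel. The first is temporal signal-to-noise ratio (tSNR), the mean before denoising divided by the temporal standard deviation. The second is decay time. Compute the autocorrelation over some 100 seconds, lengthening the window until it flattens, and fit A(t) = a·exp(−bt) + c. Solving for A = 0.1 gives t = ln[a/(0.1 − c)]/b. There is no solution when c ≥ 0.1, so flag those fits and test alternative thresholds.

Two operations matter most. First, plot decay time against tSNR and regress out tSNR within each cohort. Use one regression for both age groups, since separate intercepts would erase the difference of interest. Second, correlate the cohorts' average residual maps to learn whether any structure replicates. Then take each person's median residual, relate it to age, and require the effect in both cohorts. Even a replicated effect may reflect anatomy instead of neural activity.

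A sensory region with good signal provides a benchmark. Ask whether vmPFC is slower in the same participants, and whether it remains so among tSNR-matched voxels. Avoid pooling raw seconds across cohorts, because a twofold difference between datasets is possible.

The link with tSNR has not appeared consistently across laboratories, and it may weaken with multi-echo denoising or reverse in unsmoothed, high-resolution images. Inspect it in your own data under several smoothing and filter settings, allowing for the slow neural signal that filtering removes.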